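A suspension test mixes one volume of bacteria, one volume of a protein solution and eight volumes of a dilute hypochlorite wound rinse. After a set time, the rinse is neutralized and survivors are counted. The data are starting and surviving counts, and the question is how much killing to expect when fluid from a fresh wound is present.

The log reduction, log10(starting count/surviving count), depends on how much chlorine remains active over time. Organic matter consumes chlorine, so roughly:

remaining chlorine = initial chlorine − Σ(amount of each component × chlorine consumed per unit).

Matching total protein ignores the second factor. Exudate's protein fragments probably consume chlorine more readily than folded albumin, so low albumin alone can overstate killing by several logs. Albumin with erythrocytes can quench too much and understate it. A substitute therefore needs peptides, little albumin and no erythrocytes.

Suitable final concentrations are 2 g/L peptone and 0.3 g/L albumin. Mixing 1:1:8 dilutes each stock tenfold, so suspend the bacteria in 20 g/L peptone (15 casein, 5 soy) with 5 g/L sodium chloride, pH 7.2. Add an equal volume of 3 g/L albumin, wait two minutes, then add eight volumes of rinse. Neutralize at 1, 5 and 15 minutes.

These amounts are empirical and approximate equally diluted acute exudate. Evidence is limited, so check them against pooled exudate where killing is partial.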